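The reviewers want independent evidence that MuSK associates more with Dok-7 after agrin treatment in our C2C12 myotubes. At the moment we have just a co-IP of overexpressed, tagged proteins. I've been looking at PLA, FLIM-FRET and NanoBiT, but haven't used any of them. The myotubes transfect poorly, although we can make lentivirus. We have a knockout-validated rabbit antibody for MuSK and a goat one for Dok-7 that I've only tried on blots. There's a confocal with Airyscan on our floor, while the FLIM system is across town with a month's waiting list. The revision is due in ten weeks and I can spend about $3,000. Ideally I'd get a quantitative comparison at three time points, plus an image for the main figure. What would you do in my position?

I'd do PLA on the endogenous proteins. It answers the overexpression concern, needs no transfection and gives both numbers and an Airyscan image. The main risk is the Dok-7 antibody, so test that first.

- In weeks 1 and 2, try both antibodies by immunofluorescence at roughly 1:50 to 1:500, after 10 minutes in 4% paraformaldehyde and 0.1% Triton permeabilization. Look for enrichment at agrin-induced AChR clusters labeled with bungarotoxin. Check that the MuSK epitope is intracellular, since spanning the membrane may cost signal. Start lentiviral Dok-7 knockdown or CRISPR now.

- In weeks 3 and 4, pilot the PLA with anti-rabbit and anti-goat probes, avoiding goat serum in the block. Budget roughly $1,500 for probes and detection reagents, subject to a quote. Include each primary alone and Dok-7-depleted myotubes, your most convincing specificity control.

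- In weeks 5 to 8, run three or four independent differentiations. I'd use about 1 nM neural agrin for 15 minutes, 1 hour and 4 hours, adjusted after the pilot, alongside vehicle controls. That leaves two weeks for analysis and writing.

Image 20 to 30 myotubes per condition, choosing them blind to the PLA channel. Count dots per myotube area automatically, and use differentiations as your replicates. Measure spot area and integrated intensity too, because agrin clusters MuSK, and clustering can enlarge spots without raising their number. Labs differ on this and it may not hold for your pair, so compare all three measures with and without agrin in the pilot, and fix the most reproducible as your primary readout before the main runs. Ordinary unsaturated confocal stacks are fine, with identical amplification times, one threshold per experiment and no watershed splitting. Report total signal as well as signal at clusters, and blot for both proteins, so that redistribution or changed abundance isn't mistaken for recruitment. Describe the result as increased proximity.

If the goat antibody fails by week 3, try another, or express tagged Dok-7 at low levels by lentivirus and use an anti-tag antibody. Keep expression low because excess Dok-7 activates MuSK without agrin. An endogenous co-IP is also worth running, since your antibody already works on blots.

Lentiviral NanoBiT would be better for detailed kinetics, but needs construct optimization and won't readily give you the image. I'd skip FLIM, as the wait leaves little room for a second attempt.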